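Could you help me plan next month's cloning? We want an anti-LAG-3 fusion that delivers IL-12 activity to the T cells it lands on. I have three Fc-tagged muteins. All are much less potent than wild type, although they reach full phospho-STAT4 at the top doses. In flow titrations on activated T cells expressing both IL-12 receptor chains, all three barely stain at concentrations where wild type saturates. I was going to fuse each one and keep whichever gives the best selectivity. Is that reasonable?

Yes, go ahead. Weak muteins can disappoint when they still attach well to cells, because the antibody then supplies an anchor they already have. Your staining rules that out, and the top-dose responses show that all three can still signal.

Make matched anti-LAG-3 and irrelevant-antibody fusions, and titrate them on responsive cells with and without LAG-3. Divide each control EC50 by the corresponding targeted EC50. Keep the mutein with useful potency and the largest ratio on LAG-3-positive cells, provided that its ratio stays near one on negative cells.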